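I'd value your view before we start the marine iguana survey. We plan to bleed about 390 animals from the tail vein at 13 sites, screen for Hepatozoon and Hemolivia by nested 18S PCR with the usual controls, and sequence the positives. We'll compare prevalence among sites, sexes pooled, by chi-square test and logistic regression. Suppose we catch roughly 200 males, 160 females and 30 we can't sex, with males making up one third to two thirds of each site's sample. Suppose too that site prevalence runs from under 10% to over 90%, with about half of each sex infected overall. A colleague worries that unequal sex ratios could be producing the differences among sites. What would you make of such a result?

Nested PCR scores each iguana as positive or negative, so a site's pooled prevalence is a weighted average of its male and female prevalences, with the weights set by what you caught. Changing the sex ratio can only slide that average between the two values. The size of the shift is the change in the proportion of males multiplied by the difference in prevalence between the sexes.

So how far could that take us here? Your most different samples are one third and two thirds male, a change of one third. If males were infected 30 percentage points more often than females, that would move pooled prevalence by 10 points. Even if every male were infected and no female was, sites would only range from about 33% to 67%. You are describing a spread of more than 80 points. And with about half of each sex infected overall, there is little sign of a sex difference to multiply in the first place, so the real contribution is probably a few points at most. The 30 unsexed animals, two or three per site on average, are too few to alter that.

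Could the spread be sampling noise? With about 30 animals per site, the 95% interval is roughly 18 points either way at middling prevalence and narrower near the extremes. That leaves the order of similar sites uncertain, but under 10% against over 90% is far beyond chance.

I would read this as a large, real difference among sites in the prevalence of detectable infection, and one that the sex ratios cannot account for. Go ahead with the pooled chi-square test and logistic regression, report each site with its binomial confidence interval, and use the sequences to say which parasites occur where.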